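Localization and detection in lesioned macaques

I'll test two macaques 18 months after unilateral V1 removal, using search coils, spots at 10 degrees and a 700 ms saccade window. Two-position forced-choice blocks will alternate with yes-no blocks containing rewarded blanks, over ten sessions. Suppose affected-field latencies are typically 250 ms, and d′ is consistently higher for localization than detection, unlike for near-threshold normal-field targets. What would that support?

What the coils record is whether and where the monkey looks, so a miss could mean either no detection or a late response. Could the deadline be hiding detections? With typical latencies of 250 ms, there are 450 ms to spare. A substantial second population of very slow responses would be needed, specifically in yes-no blocks, and nothing here suggests one. Latency distributions that tail off well before 700 ms would settle it.

I also wonder whether rewarded blanks simply encourage staying still. That would reduce both hits and false alarms, which d′ largely accounts for. If the affected field merely had weak ordinary vision, I would expect it to behave like the near-threshold normal field, with comparable sensitivity across tasks. That control also argues against a scaling difference between tasks, or faint scattered light seen by intact retina, producing the gap.

I would read the result as supporting a blindsight-like dissociation in these two monkeys. After V1 removal, visual information guides localization better than it supports reports of target presence, in a way that ordinary faint vision does not. That is behavioural evidence, and it does not establish that they experience nothing.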